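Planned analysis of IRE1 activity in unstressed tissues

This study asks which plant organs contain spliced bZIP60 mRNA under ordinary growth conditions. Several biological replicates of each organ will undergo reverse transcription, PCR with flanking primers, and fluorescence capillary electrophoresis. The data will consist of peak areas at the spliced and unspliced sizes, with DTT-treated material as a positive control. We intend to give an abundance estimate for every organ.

Every estimate will be corrected against genomic DNA, because unspliced bZIP60 can itself produce a faint, repeatable spliced-size PCR peak. Genomic replicates will share the samples' approximate unspliced input, reaction conditions and run. Where dilutions confirm that both peaks are linear, we will report 100 × (f − b) / (1 − b), with f and b the spliced-size molar fractions of sample and genomic DNA. Where unspliced signal saturates, we will report copies from spliced RNA standards, minus genomic background. Organs within three standard deviations of background will be scored as undetected.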